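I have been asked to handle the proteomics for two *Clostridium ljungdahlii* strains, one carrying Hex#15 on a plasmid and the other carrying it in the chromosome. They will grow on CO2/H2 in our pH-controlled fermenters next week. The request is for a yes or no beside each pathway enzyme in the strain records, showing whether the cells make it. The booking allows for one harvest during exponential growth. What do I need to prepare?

I should take the single exponential harvest as booked and look for every enzyme in it.

These strains do make me think about timing. In gas fermenters, their enzyme totals can be close early on and nearly threefold apart by stationary phase, so an early sample can mislead someone who is picking the better producer. For that job I would sample twice under matched conditions and go by final titers. My records, though, ask only whether each protein is made. A sound detection in growing cells settles that, whatever happens to the amount afterward.

My bench plan is as follows.

1. I will list the pathway enzymes and make sure we have peptide standards that distinguish each one from the host's own proteins.
2. I will grow both strains under their usual conditions and follow optical density, so I know that they are growing exponentially when I sample.
3. I will draw 15–50 mL from each vessel, going toward 50 mL if the culture is thin, to get enough protein.
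4. I will chill the samples, pellet them at 4,000 × g for 10 minutes at 4 °C, and hold the pellets at −80 °C.
5. I will extract and digest the soluble protein and run it with the standards. A native enzyme will show whether the preparation and measurement worked.
6. I will inspect the enzymes individually, operon by operon, because a healthy pathway total could conceal a missing member.
7. I will enter each detection with the growth phase and culture conditions, making no claim about which strain produces more.

Detecting all the enzymes in that sample completes the request, and a stationary-phase pellet could not overturn any of those answers. I am keeping the booking at one harvest.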